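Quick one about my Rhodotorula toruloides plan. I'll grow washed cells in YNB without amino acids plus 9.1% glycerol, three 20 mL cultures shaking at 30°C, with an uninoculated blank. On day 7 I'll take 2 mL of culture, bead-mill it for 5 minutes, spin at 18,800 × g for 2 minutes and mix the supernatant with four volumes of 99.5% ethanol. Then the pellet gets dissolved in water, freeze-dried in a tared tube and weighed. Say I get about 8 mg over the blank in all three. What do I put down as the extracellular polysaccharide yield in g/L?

The arithmetic gives me 8 mg from 2 mL, or 4 g/L, but I need to consider what is in that pellet. The whole culture is bead-milled before the cells are removed, so broken cells release protein, RNA, glycogen and soluble wall material into the medium. A two-minute spin leaves these in the supernatant, and 80% ethanol precipitates much of them along with secreted polysaccharide. The uninoculated blank has no cells, so it cannot correct for this.

Could that be a large share? If I assume roughly 5–15 g/L dry biomass, the sample contains 10–30 mg of cells. Releasing just 10–20% as precipitable material adds 1–6 mg, which is substantial against 8 mg even with incomplete breakage. All three cultures would share that bias.

I also wonder about glycerol trapped in the unwashed pellet, since freeze-drying removes it poorly. The ethanol mixture holds at most about 20 mg/mL, so 50 μL of retained liquid adds up to roughly 1 mg. That is probably secondary, and an ethanol wash would deal with it.

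I wouldn't put down an extracellular polysaccharide yield from this measurement. I'd record 4 g/L of crude ethanol-precipitable material from homogenized culture, with the true yield probably lower by an unknown amount. To measure it, I'd spin out intact cells without milling, diluting first if the broth is viscous, then precipitate the supernatant, wash or dialyse, dry and weigh, and check the carbohydrate and protein content.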